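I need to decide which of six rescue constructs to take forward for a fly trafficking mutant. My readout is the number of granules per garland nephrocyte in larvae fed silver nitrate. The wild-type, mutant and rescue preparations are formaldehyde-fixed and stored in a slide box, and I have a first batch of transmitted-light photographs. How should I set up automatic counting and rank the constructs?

Retake the photographs before building the counter. These granules can be faint yellow, so a threshold may miss them and make a working rescue look like a failure. UV browns them permanently, which also means that stray exposure could distort your ranking.

Find each cluster in brightfield, illuminate it through the DAPI cube with a warmed mercury lamp for a timed 10 seconds, and then collect a brightfield focus stack. Confirm that duration first on a spare wild type, using cumulative exposures of 5, 10, 20 and 40 seconds to find where darkening stops. Give every cluster the same dose with the same optics, even if it seems empty, and avoid overlapping fields. Record any fluorescent tags beforehand with equal exposures.

Keep camera settings fixed. Choose one threshold that detects granules in developed wild type but none in identically exposed cells from silver-free larvae, and check it by eye. Average counts per larva, then rank the constructs by recovery towards wild type. Avoid ranking by darkness, which is not an established measure of silver content.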